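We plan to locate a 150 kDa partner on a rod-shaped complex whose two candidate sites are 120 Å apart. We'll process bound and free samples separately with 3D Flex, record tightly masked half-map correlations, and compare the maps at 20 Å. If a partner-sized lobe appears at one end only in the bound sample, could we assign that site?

Each pair of half-maps relies on one deformation model, and sources with a common weakness can corroborate each other's mistakes. Mill invoices and farmer interviews, for example, agree on antimicrobial use while both missing veterinarians' direct sales. In 3D Flex, the sharing probably accounts for false high-resolution correlation that sometimes appears only without a mask. It would send you back to a conventional focused map for atomic refinement.

Your maps may contain that noise, but to be misled you would have to interpret fine detail. At 20 Å you have discarded those frequencies, and they cannot move a whole protein 120 Å. So yes, assign the partner to that end, and show the two maps side by side as planned.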